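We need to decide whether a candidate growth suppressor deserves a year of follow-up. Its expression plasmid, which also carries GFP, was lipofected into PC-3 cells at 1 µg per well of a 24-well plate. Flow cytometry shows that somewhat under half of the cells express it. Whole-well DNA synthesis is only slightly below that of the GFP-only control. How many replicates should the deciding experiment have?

The usual approach is to calculate replicates from the observed difference, but that accepts a signal diluted by nonexpressing cells.

If a fraction f expresses and each positive cell changes by d, the well changes by roughly f × d. At constant noise, required replicates scale as 1/(f × d)². Raising f by half therefore cuts them by more than half.

Now write f = u × e, where u is the probability of uptake and e is the probability of expression after uptake. In PC-3, uptake is plentiful, while excess DNA probably lowers e through innate sensing. Removing DNA then costs little u and can raise f considerably. That mechanism remains unproven, so measure f with this construct.

Hold Lipofectamine LTX at 2.75 µL per 50,000 cells and test 1, 0.5, 0.25, 0.1 and 0.05 µg in triplicate. Add no carrier, which would restore the DNA load. Choose the lowest dose at which f plateaus, likely around 0.1 µg, checking viability and brightness because d may also shift. Remeasure the difference against a dose-matched control, and calculate replicates from that.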